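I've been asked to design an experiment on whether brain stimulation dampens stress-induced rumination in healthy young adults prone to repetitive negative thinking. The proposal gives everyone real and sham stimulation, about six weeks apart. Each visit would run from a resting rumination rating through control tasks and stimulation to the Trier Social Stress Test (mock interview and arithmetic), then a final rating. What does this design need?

It needs rumination to rise twice. Yet with these people and this sequence, rises beyond measurement error above the early rest fall from roughly 40% of participants to almost none on repetition. Heart rate still climbs, so it can't reassure me.

Nor would lower final scores prove relief, since the drop might precede the interview. I'll keep the resting rating and add one immediately before the stressor. If repeat visits stay, I'll check against both at each visit before calling the induction a failure.

I'm proposing parallel groups, each stressed once.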